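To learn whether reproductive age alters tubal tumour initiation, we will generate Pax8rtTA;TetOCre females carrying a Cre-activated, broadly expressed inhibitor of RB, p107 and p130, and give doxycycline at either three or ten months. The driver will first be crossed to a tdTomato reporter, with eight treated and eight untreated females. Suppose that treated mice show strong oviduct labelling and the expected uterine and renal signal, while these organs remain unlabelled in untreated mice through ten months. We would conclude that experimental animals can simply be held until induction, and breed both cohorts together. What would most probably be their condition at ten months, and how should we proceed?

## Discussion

What separates the untreated reporter mice from the animals being held? Both have the driver, but their cargo differs. A rare leak in a reporter mouse leaves a few harmless red cells. The same leak in an experimental mouse permanently disables the RB family, and those cells may multiply for months. So the reporter can understate the consequences.

Could tubal, uterine or renal tumours start early? Those organs stay unlabelled for ten months, so I rate that risk as low. But do three clean organs clear the whole mouse? No. The inhibitor can be expressed almost anywhere Cre acts, and TetOCre can have some activity without doxycycline, even outside the intended lineage.

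Where would that matter most? I think first of the thyroid, which expresses Pax8, but its follicular cells turn over slowly. The pituitary and choroid plexus are sensitive to RB loss, though I have no particular reason to expect Cre there. The thymus worries me more. Its epithelium arises from pharyngeal endoderm, as the thyroid does, and the RB family strongly restrains its growth. More epithelium supports more thymocytes, so the organ can enlarge until it compresses the lungs. No malignant transformation is needed.

What would that do to the age comparison? The older group would be selected survivors with a longer history of disease. I could not attribute a difference to reproductive age.

I therefore expect many experimental females to be ill or dead before ten months, even without doxycycline, most plausibly from thymic overgrowth. I consider that more likely than not, although the leak is my inference.

I would postpone breeding both cohorts. First age a small untreated group with the full genotype beside Cre-negative littermates, watching their breathing and examining the thymus at scheduled necropsies from about two months. If disease appears, switch to local Cre delivery to the oviduct in mice lacking TetOCre.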